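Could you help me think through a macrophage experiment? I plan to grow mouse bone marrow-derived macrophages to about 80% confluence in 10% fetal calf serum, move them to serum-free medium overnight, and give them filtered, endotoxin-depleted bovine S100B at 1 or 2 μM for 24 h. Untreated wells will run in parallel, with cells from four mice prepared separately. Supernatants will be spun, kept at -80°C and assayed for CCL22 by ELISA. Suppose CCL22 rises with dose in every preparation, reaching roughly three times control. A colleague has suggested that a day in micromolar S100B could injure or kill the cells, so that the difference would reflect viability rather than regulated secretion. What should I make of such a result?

Let's follow a macrophage through the experiment. It grows in serum, then spends a night without it, slowing its growth and becoming somewhat stressed, but generally staying attached and responsive. Then S100B arrives. Within minutes its receptors can signal, over the next few hours it transcribes CCL22, and for the rest of the day it translates and exports the protein. Once we spin and freeze the medium, the cell's fate no longer affects the reading.

Now suppose S100B injures it instead. If it dies early, it stops making CCL22. If it bursts later, it spills only the small amount in transit, because macrophages secrete this chemokine as they make it and keep no large store. For leakage to triple the signal, the cells would need to hold about twice what the controls secrete in a whole day, and nearly all would have to rupture. That is implausible, and toxicity would more likely flatten or reverse the dose response. A few dying cells could stimulate their neighbours, but we have no sign of the substantial injury needed to make that the main cause.

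We should also take the untreated cell's view. By harvest it has gone about 40 hours without serum, and perhaps without M-CSF, so S100B might simply help it survive. But survival alone would require about three times as many working cells in treated wells, averaged over the collection period. Starting from equal monolayers, the controls would have to collapse early and visibly. Modest losses are much more likely.

We should read the result as a dose-dependent increase in CCL22 production and secretion by living macrophages, with viability an unlikely explanation for a threefold rise. Measuring LDH in fresh supernatant and protein in the remaining cell layer would answer your colleague cheaply, and I would expect most of the effect to survive normalisation.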